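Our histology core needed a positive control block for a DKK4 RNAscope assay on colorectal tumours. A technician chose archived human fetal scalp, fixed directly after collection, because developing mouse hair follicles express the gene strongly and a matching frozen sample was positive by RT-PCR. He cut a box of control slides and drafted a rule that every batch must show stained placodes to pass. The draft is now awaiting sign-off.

Replace that block with human fetal skin explants cultured for about 20 hours in 250 ng/mL WNT3A and 500 ng/mL RSPO2, which induce DKK4. Prepare vehicle explants too, expecting only weak signal.

The drafted rule would reject good batches. Unlike their mouse counterparts, uncultured human placodes are essentially DKK4-negative in sections despite expressing other WNT targets, and RT-PCR detects amounts too small to see. The evidence is sparse, so verify this by staining the archived scalp beside the explants, locating its placodes with EDAR. None of this predicts what the tumours express.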